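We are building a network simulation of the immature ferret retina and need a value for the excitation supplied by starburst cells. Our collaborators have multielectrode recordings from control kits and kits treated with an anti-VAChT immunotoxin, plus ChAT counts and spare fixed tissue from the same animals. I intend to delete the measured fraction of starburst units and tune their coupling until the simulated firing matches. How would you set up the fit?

Find out what else was deleted before you fit anything. Your procedure forces the whole treatment effect into one starburst parameter. Yet a conjugate whose antibody stains only those cells can remove a similar share of horizontal cells, and ChAT counts would never show it.

Ask for vertical sections at matching eccentricities, stained for ChAT, calretinin and Brn3a, with DAPI for thickness. Have every layer examined and each class scored separately, especially the calretinin-positive horizontal cells lining the outer side of the inner nuclear layer. From each animal's cells per millimeter, obtain group means and take 1 − (treated / control). Have any horizontal cell deficit rechecked with calbindin, because lost expression can imitate lost cells. Judge the sizes and uncertainties of the losses, whatever their significance.

If other classes are convincingly preserved, fit as planned. Otherwise, model a mixed lesion and take starburst coupling from an independent, more selective experiment. The effect of horizontal cell loss on this firing has not been established, so you cannot safely set it to zero or subtract a correction.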